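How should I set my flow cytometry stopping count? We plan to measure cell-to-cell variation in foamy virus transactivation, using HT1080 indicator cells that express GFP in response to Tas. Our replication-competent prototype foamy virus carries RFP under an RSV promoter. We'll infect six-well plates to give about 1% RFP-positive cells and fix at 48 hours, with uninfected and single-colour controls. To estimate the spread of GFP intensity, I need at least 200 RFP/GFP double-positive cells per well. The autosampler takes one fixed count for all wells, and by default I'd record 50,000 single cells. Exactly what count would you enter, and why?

At 1% RFP-positive, 50,000 single cells yield about 500 red cells. Reaching 200 double positives then requires at least 40% of them to express GFP, or about 46% to allow for counting noise. The default is comfortable only if most infected cells transactivate the reporter.

That expectation comes naturally from indicator-cell titrations, but those assays define infection by Tas activity and never count silent infections. Here RFP has its own RSV promoter and can be expressed without Tas. GFP requires the viral internal promoter to fire, Tas to build up through positive feedback, and the reporter protein to accumulate. A cell can therefore be red while its provirus is delayed or latent. Replication competence does not guarantee that every provirus has switched on by 48 hours, particularly those from secondary infections.

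Spectral spillover is covered by the single-colour controls, and background by the uninfected wells. Debris and doublets do not reduce the yield if the stopping gate is set on single cells. The unresolved quantity is the GFP-positive share of red cells, which none of the stated facts fixes.

Taking 15% as a cautious planning guess, 50,000 cells would give only 75 double positives. Recording 200,000 would give 300, with a counting standard deviation of about 17, and would reliably meet the target down to a share of roughly 12%. A near-confluent well holds around a million HT1080 cells, so this count allows for substantial handling losses and takes under four minutes at 1,000 cells per second.

The default carries a real risk of undersampling because red cells need not be green. Enter 200,000 events in the single-cell gate for every well.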